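How can cells without sugar appear to run glycolysis? With respiration blocked and energy demand raised, they still seem to acidify their medium, probably through measurement bias or an unidentified acid source. Count all acidification as glycolysis, and you can overstate capacity.

Chemists attaching polymer to cellulose have similar trouble. Precipitating the cellulose traps loose crosslinked particles, which survive washing and register in the infrared as attached polymer. In both cases, a reading with several sources is named after one.

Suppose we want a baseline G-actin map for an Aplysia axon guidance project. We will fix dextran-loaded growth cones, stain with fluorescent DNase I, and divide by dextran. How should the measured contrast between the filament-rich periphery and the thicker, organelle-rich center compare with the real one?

Our stain has several sources too. Alongside monomer, DNase I labels filament pointed ends and mitochondria, our equivalents of stray acid and trapped particles. You might bet on an inflated periphery, but limited evidence in these cones puts the largest residue centrally. Expect the map probably to understate peripheral enrichment.

To check, remove the monomer and see what stays. Extract living sister cells for 3–5 minutes in stabilizing buffer with 1% Triton, phalloidin and taxol, then wash, fix and stain identically. For each region, report extracted DNase I intensity as a fraction of fixed-first intensity, alongside your uncorrected map.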